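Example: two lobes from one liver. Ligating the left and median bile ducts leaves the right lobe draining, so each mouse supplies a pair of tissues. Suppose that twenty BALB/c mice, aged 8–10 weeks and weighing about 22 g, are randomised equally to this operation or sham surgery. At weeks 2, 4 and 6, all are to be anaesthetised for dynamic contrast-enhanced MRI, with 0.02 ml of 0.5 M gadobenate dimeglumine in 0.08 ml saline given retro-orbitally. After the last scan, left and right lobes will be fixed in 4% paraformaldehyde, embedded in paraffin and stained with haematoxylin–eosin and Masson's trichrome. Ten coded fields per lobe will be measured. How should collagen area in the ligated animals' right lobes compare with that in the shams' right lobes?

Collagen area in the ligated animals' right lobes should be close to that in the shams' right lobes. Both should be low, roughly a few per cent of the section at most, with blue staining largely confined to portal tracts and vessel walls.

Fibrosis after duct ligation is driven mainly by local obstruction. Retained bile injures cells, ductules proliferate, and nearby portal fibroblasts and stellate cells deposit collagen. The right lobe still drains, so it escapes this sustained stimulus and takes over much of the liver's excretory work. It may enlarge and show mild reactive changes in response to circulating bile acids and cytokines, but that growth is mostly hepatocytes and should add little to the collagen fraction.

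The repeated contrast injections deserve a quick calculation, because retained gadolinium can promote fibrosis. Each delivers 10 µmol, or about 0.45 mmol/kg in a 22 g mouse. That is several times the human dose by weight, but it is given only three times, a fortnight apart. To distort this comparison, it would have to persist and cause scarring specifically in the ligated animals' draining lobes. Gadolinium-associated fibrosis is chiefly a problem of severe renal failure, whereas these mice should have working kidneys and an open biliary route through the right lobe. The shams also receive the same doses. The contrast agent is therefore very unlikely to create a difference.

For the analysis, average the ten fields from each lobe so that the mouse is the experimental unit, giving ten values per group, and report the difference with its confidence interval. The large increase should appear in the ligated animals' left lobes, with expanded portal tracts, ductular proliferation and possibly bridging fibrosis by week 6. Each of those mice thus supplies a fibrotic lobe and a largely spared one for paired comparison.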